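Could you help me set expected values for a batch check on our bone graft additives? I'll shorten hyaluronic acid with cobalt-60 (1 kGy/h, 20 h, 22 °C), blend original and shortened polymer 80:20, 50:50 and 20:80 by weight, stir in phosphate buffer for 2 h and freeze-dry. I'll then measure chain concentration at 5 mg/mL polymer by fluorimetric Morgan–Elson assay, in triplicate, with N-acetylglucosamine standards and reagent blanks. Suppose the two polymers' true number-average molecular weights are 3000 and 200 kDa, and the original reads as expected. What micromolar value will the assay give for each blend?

The true chain concentrations are the place to begin. At 5 mg/mL, the 3000 kDa polymer contains 1.67 μM chains and the 200 kDa polymer 25 μM. These add by weight fraction, so your 80:20, 50:50 and 20:80 blends contain 6.3, 13.3 and 20.3 μM.

The difficulty is that Morgan–Elson responds to an intact N-acetylglucosamine at the reducing end, and counts chains only if each has one. Cleavage by testicular hyaluronidase leaves such ends, but gamma irradiation breaks chains through radicals. These attack both sugars, cleave either linkage and leave many oxidised or fragmented ends that cannot form the chromogen. Neither your standards nor a correct reading for the original polymer corrects for that.

The overall chemical change may be small, since you introduce only about one break per 500 disaccharides, and the backbone could look unchanged by infrared spectroscopy. But the change sits exactly where this assay looks. Fourteen of every fifteen chains in the shortened polymer have a radiation-made end in place of the original reducing end, so nearly all of those would have to react for the calculated values to hold. That is unlikely.

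If f is the fraction of breaks giving a reactive end, and the original ends survive, the three readings will be about 1.67 + 4.7f, 1.67 + 11.7f and 1.67 + 18.7f μM. Even clean cleavage shared equally between the two linkages would make f only one half.

Expect readings that rise linearly with shortened polymer content but fall well below the true concentrations, at roughly 4, 7.5 and 11 μM on a generous estimate and probably lower, towards a floor near 1.7 μM. Exact targets need a measurement. Assay the irradiated polymer alone after the same processing, then use weighted averages of that reading and the original's. Check actual chain length separately by size-exclusion chromatography with light scattering.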